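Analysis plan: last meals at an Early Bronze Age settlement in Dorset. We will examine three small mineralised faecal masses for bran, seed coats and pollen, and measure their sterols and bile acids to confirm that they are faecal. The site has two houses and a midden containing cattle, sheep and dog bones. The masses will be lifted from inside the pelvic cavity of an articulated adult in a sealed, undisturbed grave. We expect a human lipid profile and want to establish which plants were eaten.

A human lipid profile does not by itself establish who produced a coprolite. At Neolithic and Bronze Age settlements in Britain, specimens classed as human by their lipids can yield abundant dog DNA, sometimes with very little human DNA. Dogs may have produced them, although eaten dog tissue or contamination could also account for it. A loose piece from this site's midden would therefore need a host DNA check, against sediment and a blank, before it could tell us about human meals.

Our three masses lie inside an articulated skeleton in an undisturbed grave. They are that person's gut contents, and the skeleton supplies the attribution, whatever explains the conflicting results in loose specimens. The standard procedure applies:

1. Photograph and plan the masses in place, recording their relation to the sacrum and hip bones and the intact fill above them.
2. Lift each with clean tools into its own container. Collect grave fill from near the skull and feet to show the background of pollen and plant debris.
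3. Remove the outer surfaces and divide each interior into portions for lipids, microscopy and the archive.
4. Measure sterols and bile acids in the masses and the fill to confirm that the masses are faecal.
5. Disaggregate and sieve the microscopy portions. Identify bran and seed coats in the coarse fraction and pollen in the fine fraction, and treat the fill in the same way.
6. Compare the plant lists, separating likely foods from material that is equally common in the fill.
7. Combine the three masses as one individual's record, covering the last few days of life.

We will attribute the material from its position in the body and report the foods as this adult's last meals, with no host sequencing.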